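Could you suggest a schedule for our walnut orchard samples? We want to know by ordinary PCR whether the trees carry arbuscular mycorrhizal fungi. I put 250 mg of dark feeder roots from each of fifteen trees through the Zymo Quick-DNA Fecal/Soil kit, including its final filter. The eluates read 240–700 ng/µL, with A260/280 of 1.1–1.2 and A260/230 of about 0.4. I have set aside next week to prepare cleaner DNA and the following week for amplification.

Move the amplification to tomorrow, because you may not need new DNA. Phenolic-rich roots yield compounds that spoil absorbance ratios yet may be harmless to polymerase at working dilution. Filtered kit extracts of coffee roots can amplify with ratios as poor as yours. That evidence is slim and does not cover walnut, so start with a few tubes spanning your readings.

1. Divide each reading by 20 to get its dilution factor. A 500 ng/µL eluate needs 2 µL plus 48 µL of water. You will probably have less DNA than calculated, but this short, multicopy target demands little.
2. Add 2 µL to a 25 µL Taq reaction containing AMV4.5NF and AMDGR at 1 µM each.
3. Cycle 35 times through 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. If you see clear bands near 300 bp and an empty water control, run the rest and sequence some products.
5. For empty sample lanes, vary the template in both directions and add amplifiable DNA to a duplicate.

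Reserve re-extraction for tubes that remain inhibited.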